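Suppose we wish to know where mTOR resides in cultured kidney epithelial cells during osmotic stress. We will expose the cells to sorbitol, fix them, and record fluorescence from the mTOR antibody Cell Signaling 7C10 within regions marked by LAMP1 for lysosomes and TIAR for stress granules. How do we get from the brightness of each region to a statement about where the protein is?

Start with a simple description of the signal from antibody a in compartment c:

S(a,c) = k(a,c) × M(c) + B(a,c).

Here M is the mTOR present, k is how efficiently that antibody detects it there, and B is background, including off-target binding.

A reading at background means that either M or k is near zero, so it cannot prove absence. Extra markers only define c. Knockdown lowers M, which changes nothing where k is zero. The thing left to vary is the antibody.

That choice matters in arsenite-stressed HeLa cells, where 7C10 gives a late endosomal and lysosomal pattern and another mTOR antibody gives a granule pattern. The same behavior is not established for kidney cells in sorbitol, so we compare directly, provided granules form.

We assign 7C10 to LAMP1 regions and an antibody with reported granule staining, likely Santa Cruz sc-1549-R, to TIAR regions. Both being rabbit, they go on separate, identically treated coverslips, each with both markers. We then state each location with its antibody, and use mTOR knockdown to distinguish from B any granule signal we intend to rely on.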